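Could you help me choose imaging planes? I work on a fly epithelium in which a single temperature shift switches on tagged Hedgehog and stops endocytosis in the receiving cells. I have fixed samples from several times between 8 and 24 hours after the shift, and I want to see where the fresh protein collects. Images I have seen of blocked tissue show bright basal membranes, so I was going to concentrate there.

Bright basal membranes arise when endocytosis is stopped in tissue that has long been making Hedgehog. That signal may reflect older protein or a larger total dose. Your expression began with the block, so expect puncta that favour the apical side, with some basolateral ones and no basal membrane buildup. Basal planes would miss much of this.

Image from the lumen to the basal surface in steps of about 0.5 µm, then pick planes from XZ views. The apical preference is only qualitative, so check it alongside constitutively expressing tissue blocked for eight hours.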